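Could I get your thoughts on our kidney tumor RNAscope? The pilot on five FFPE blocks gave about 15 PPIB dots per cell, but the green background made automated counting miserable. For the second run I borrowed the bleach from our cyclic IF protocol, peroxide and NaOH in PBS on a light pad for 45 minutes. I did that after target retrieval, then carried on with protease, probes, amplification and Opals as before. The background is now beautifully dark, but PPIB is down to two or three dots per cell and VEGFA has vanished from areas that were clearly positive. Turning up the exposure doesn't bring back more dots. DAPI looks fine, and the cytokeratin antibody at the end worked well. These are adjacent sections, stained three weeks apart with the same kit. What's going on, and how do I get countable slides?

Bleaching before hybridization probably degraded your RNA, while DAPI and cytokeratin staining survive. Three weeks of section storage is unlikely to cost that much signal.

Those slides can't be rescued, so cut fresh sections and bleach between AMP3 and the first HRP, when the amplification trees are assembled and there are no dyes to damage. Rinse in PBS, then give 30 minutes on the light pad in fresh 4.5% hydrogen peroxide and 24 mM NaOH in PBS. Rinse thoroughly in sterile deionized water, then wash buffer.

Put VEGFA in Opal 690 and PPIB in 570, leaving green for cytokeratin or an autofluorescence mask. Try 1:750 Opal if dots are faint.

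This timing may still cost some dots, so first compare bleached and untreated sections with PPIB and dapB. You want about 15 PPIB dots per cell and blank dapB. If counts fall, shorten the bleach.

If background persists, quench after all staining, using TrueVIEW for red cells and collagen, or TrueBlack for lipofuscin (1x in 70% ethanol, 30 seconds), and recheck counts. Spectral unmixing is the fallback.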